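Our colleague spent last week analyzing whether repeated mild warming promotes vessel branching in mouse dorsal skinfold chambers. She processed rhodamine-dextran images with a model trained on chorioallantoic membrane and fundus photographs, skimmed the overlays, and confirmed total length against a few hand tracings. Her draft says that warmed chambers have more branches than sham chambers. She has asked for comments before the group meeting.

Skimming overlays and checking length is where nearly anyone would begin, but both can pass while branch counts are about ten times too high. A model used outside its training images may split one thick vessel into a lattice and score single forks repeatedly, creating many junctions with little added length. Since warming dilates vessels, this could produce her entire effect.

She should return to the thickest vessels in both groups first, with a fine-vessel region for comparison. Because she has seen the overlays, one other person should mark the forks on the raw images under an agreed capillary rule. She can then magnify the tracings and flag every loop or cross-link within a lumen and every repeated marker, listing artifacts and missed branches separately.

She should also calculate automated/manual for the same regions in each group. If false junctions are rare and the ratios are similar, her comparison may stand. Otherwise she needs manual counts or a retrained model. Support for the tenfold estimate is sparse, so only her own check can establish the error here.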